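Evidence that something is present flatters it whenever doing its job takes more. I met this twice in today's reading.

Bacteria with harmful edits in essential genes can linger in a pooled library, probably living on surplus enzyme capacity. Early sequencing scores those edits as tolerated, although further generations of growth would remove them from the pool.

Long-stored algae can keep a respectable dark-adapted fluorescence ratio without detectable electron transport. The ratio describes the potential of whatever photosynthetic machinery still glows, and never makes it work under sustained light. Neither measurement tests the performance claimed.

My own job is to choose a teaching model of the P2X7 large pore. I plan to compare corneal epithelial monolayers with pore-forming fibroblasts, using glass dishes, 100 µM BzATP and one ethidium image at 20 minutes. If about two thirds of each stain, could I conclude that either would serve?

I too would be inferring performance from presence. A red nucleus, like a sequencing read or an algal glow, meets only the lesser requirement: something small got in. I could end up teaching the pore with cells that don't form it.

So no, equal ethidium fractions wouldn't establish it. At least one corneal line reaches that fraction, starting later, while keeping out the larger TO-PRO-3. Sampling later helps with the bacteria, but I need a harder test, as the algae do. I'll film both dyes in both cell types for at least 20 minutes, with vehicle and antagonist controls, and compare onsets. The corneal cells qualify only if both dyes enter in an antagonist-sensitive way.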